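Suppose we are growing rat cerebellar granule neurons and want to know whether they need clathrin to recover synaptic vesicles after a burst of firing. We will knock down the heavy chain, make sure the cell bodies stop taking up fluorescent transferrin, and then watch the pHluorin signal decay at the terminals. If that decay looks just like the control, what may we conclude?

We may conclude surprisingly little. In mouse hippocampal cultures at room temperature, removing roughly three quarters of somatic clathrin largely stops transferrin uptake while retrieval carries on almost normally. Remove about nine tenths, and both are strongly inhibited. So transferrin can fail before you have really tested the synapse. Labs disagree on this, and granule neurons may behave differently, so find out for yourselves. Measure remaining clathrin, plot both processes against it down to about 90% loss, and restore wild-type heavy chain to validate any block. If retrieval survives, claim only that it tolerates the loss you measured.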